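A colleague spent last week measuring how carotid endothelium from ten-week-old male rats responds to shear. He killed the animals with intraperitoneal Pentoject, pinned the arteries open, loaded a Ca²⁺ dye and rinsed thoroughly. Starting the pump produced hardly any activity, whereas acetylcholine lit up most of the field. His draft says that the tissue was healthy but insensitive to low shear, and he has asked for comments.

That conclusion would probably present a drug effect as a property of the artery. Pentoject can nearly eliminate flow-evoked Ca²⁺ signals, and the suppression outlasts dissection and rinsing. The acetylcholine result does not exclude this. Flow appears to make the endothelium release its own acetylcholine, so supplying the agonist would skip that step.

He should verify perfusion, then repeat the work in rats killed with rising CO₂ at the approved fill rate, confirming death by femoral exsanguination. Using fresh saline with 5 mM glucose and 2 mM pyruvate, he should apply 2–2.5 dyn/cm² alone, test 100 nM acetylcholine separately, and report the percentage responding to each. Nearly every cell should respond to flow.

If pentobarbital is unavoidable, Euthatal appears to preserve the response, but he should first compare his own stock with CO₂ in a few animals and record its manufacturer, batch and excipients. The brand difference rests on limited evidence, and its cause is unproven. Meanwhile, the claim of shear insensitivity should come out of the draft.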